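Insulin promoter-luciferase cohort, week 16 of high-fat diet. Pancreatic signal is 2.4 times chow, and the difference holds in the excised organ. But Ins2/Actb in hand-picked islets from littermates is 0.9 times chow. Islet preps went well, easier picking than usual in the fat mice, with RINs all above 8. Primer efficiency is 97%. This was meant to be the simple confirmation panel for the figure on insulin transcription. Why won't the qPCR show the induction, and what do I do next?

Most likely there is little induction per cell to find. Sixteen weeks of high-fat diet expands beta cell mass, and your easier picking suggests larger islets. Luciferase sums output over the pancreas, whereas Ins2/Actb divides out cell number, so both results can be right.

I would do the following, in order:

1. Measure beta cell mass, using insulin-positive area fraction across spaced sections multiplied by pancreas weight, ideally in the imaged mice. An increase near 2.4-fold would account for the signal.

2. Run Ins2 pre-mRNA and Ins1 on your existing RNA, with DNase treatment and no-RT controls. Mature insulin mRNA is abundant and long-lived, so it can hide transcriptional changes. Add Tbp and Ppia in case Actb has shifted.

3. Assay luciferase per unit DNA in islet lysates from reporter mice. A flat result supports expansion. A rise with increased pre-mRNA supports real induction, while a rise without it suggests the promoter fragment responds differently from the native gene.

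For new preps, pick islets of all sizes and lyse them promptly, because overnight culture can erase the in vivo state. If you have no fixed tissue, total pancreatic insulin content is a rough fallback.

For now, describe the figure as increased total pancreatic reporter activity with unchanged relative islet Ins2, and hold off claiming increased transcription per cell.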